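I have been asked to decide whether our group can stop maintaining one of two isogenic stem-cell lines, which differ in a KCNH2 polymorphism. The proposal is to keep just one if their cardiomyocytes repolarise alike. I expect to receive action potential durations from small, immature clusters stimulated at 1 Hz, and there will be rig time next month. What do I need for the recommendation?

Keep both lines until I have compared their spontaneous beats. Paced clusters can miss a real duration difference. That is known for N996I with differing K897T placement in one background, so our pair needs checking.

I will record without stimulation or holding current, averaging at least ten beats for duration, take-off voltage and upstroke velocity, and comparing at overlapping cycle lengths. Then I will pace at 1 Hz and report the fraction captured. I will recommend retiring a line only if spontaneous and paced durations both agree between lines.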